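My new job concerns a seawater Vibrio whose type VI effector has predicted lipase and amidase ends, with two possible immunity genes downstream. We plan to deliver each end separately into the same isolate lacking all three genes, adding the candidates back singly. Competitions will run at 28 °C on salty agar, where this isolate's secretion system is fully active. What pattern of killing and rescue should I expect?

Most people would ask whether the system fires on plates, but we are using conditions in which it does.

I'm more struck that every answer will come from one kind of recipient, assumed to be vulnerable. Damage depends on the recipient as well as the agent. Where the recipient doesn't respond, an active agent looks dead, and whatever counteracts it has nothing to rescue.

I would like to predict two killing ends, each blocked by its own gene. But I could also get a lethal lipase, a harmless amidase and a seemingly useless gene, even if both pairs work. Such unexplained resistance in kin occurs with an Aeromonas cell-wall domain, and something similar is reported in Vibrio. That is thin evidence, so for our isolate it's only a suspicion. The error, though, would be to count too few pairs.

Deleting immunity doesn't guarantee that a delivered toxin will kill its own species, so unless kin resolve both pairs, I'll repeat the mapping in another. E. coli is a candidate, provided that expressing the domains harms it, with a periplasmic signal peptide on both the lipase and the amidase. The attacker must first lose all its antibacterial effectors, whose killing would hide ours, while still secreting Hcp. Once it kills no more than a secretion-deficient mutant, I'll restore the full effector or each truncation and test prey carrying no candidate, each alone, or both. If kin are hiding a pair, the amidase should kill E. coli, one gene should block it, and surviving the full effector should take both genes.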